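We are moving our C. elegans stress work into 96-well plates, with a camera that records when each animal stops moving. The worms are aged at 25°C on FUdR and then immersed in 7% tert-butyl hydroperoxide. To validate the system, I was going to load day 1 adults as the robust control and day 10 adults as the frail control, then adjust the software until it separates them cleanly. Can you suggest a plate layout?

Worm stress resistance can increase well into adulthood, and under your conditions it may keep climbing until about day 10. Your frail control could be the toughest group, so tuning toward the expected order could spoil working software. Calibrate against manually confirmed deaths instead.

Distribute days 1, 3, 5, 8, 10 and 12 across each plate, plus an older group to catch the downturn. Use staggered, carefully timed cohorts, one fresh peroxide solution and at least three biological replicates of twenty animals per age. Choose the observed peak as your robust control and a clearly weaker later age as your frail one. Labs differ on whether the early rise occurs, so treat this first run as your check.

Then challenge sibling worms with heat and juglone, predicting each separately. Resistance at 42°C in liquid can peak around day 6. On acute juglone it can peak around day 3, with day 1 worse than day 12.

Don't dismiss a peroxide rise as reduced ingestion. It can persist with impaired feeding and depends on SKN-1 and autophagy.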